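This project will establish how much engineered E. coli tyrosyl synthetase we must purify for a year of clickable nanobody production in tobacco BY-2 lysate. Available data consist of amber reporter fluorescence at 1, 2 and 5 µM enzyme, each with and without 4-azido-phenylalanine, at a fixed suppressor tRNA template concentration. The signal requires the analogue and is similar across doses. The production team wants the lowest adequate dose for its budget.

Dose selection will wait until the series includes zero enzyme with analogue and tRNA retained. BY-2 lysate can support azide-dependent suppression itself, apparently through host synthetases. A flat response could therefore reflect excess enzyme, inactive enzyme or masking by the host. Support for host charging is limited, so we will measure it in our production lysate.

We will rerun all doses in replicate with a template-free blank and a reporter lacking the amber codon. After blank subtraction, the gain at each dose will be (C − H)/R, where C is the complete reaction, H is the zero-enzyme reaction and R is the reference. This measures added yield, and does not give the share of product charged by our enzyme.

The budget will use the lowest dose that meets the yield target with a reproducibly positive gain. If C and H both approach R, we will reduce analogue or tRNA and titrate again from zero before judging activity.

If H alone meets the target, production may need no added enzyme, provided mass spectrometry places the analogue only at the intended nanobody site.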